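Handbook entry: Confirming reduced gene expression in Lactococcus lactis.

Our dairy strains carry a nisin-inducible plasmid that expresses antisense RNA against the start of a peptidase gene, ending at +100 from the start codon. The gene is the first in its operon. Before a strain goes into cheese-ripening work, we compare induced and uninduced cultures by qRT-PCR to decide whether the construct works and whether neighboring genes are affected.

An antisense RNA can deplete the stretch of message it binds while leaving the remainder almost unchanged. Downstream primers alone may therefore make you discard a working construct.

1. **Place the primary amplicon across the edge of the targeted region.** Put the forward primer at about +10 to +30 and the reverse at about +160 to +200. This pair needs RNA that is continuous through most of the binding site. The antisense and plasmid lack the reverse site, whereas a pair wholly inside the region would amplify both and hide the loss.
2. Add amplicons at about +250 to +370 and in every later operon gene, to learn how far the loss reaches.
3. Assay the antisense with one primer in transcribed vector sequence and one in the insert, to confirm induction.
4. Harvest early and late, because antisense levels and knockdown can fade.
5. Treat the RNA with DNase and reverse-transcribe with random primers. Primer position supplies the specificity, so one cDNA serves all assays.
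6. Calculate the fraction remaining as 2^(−ΔΔCt), where ΔΔCt is induced (target Ct − reference Ct) minus the uninduced equivalent. Keep amplicons separate, since averaging blurs a local loss.
7. Exclude artifacts. The primary pair should give no meaningful product from chromosome-free plasmid, and nisin should not shift its signal in empty-vector cells. Equal amounts of induced and uninduced RNA, mixed before reverse transcription, should give their linear average. A lower signal suggests that antisense interferes with the assay.

A drop confined to the primary amplicon indicates a local effect. Later genes that also drop may contribute to the phenotype. If nothing drops despite induction, measure peptidase activity, because translation could still be blocked.

Evidence for this positional effect is narrow and differs among labs, so compare both positions in your strain. They will agree if the whole message decays.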